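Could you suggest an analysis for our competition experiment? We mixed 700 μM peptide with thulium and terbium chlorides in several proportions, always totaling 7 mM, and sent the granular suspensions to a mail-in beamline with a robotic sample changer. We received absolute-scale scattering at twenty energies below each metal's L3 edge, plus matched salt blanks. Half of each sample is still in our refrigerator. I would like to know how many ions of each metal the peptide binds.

Build your analysis around spheres containing three intermixed components: peptide–metal complex, peptide-free lanthanide chloride and water. At your metal excess, granules may accumulate either salt beyond what the blanks remove. A single-phase fit would call it all bound, possibly overstating binding tenfold and distorting the apparent preference.

1. At each edge, solve I = I_S + 2f′I_C + (f′² + f″²)I_R, and verify I_R ≥ I_C²/I_S.
2. Give complex and salt independent densities dᵢ and volume fractions φᵢ. Their formula masses give nᵢ = φᵢdᵢN_A/Mᵢ.
3. Calculate Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_water, including both metals in the electron counts Zᵢ. The resonant metal's density, m, is xn₁ plus its share of n₂.
4. Fit I_S, I_C and I_R jointly to Δρ²P, ΔρmP and m²P, with P describing lognormal spheres. Take x at each edge as that metal's bound ratio.
5. Profile chi-squared against x under realistic bounds, since the division between phases is not unique.

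This approach has had only narrow testing. Pellet, wash and redisperse your reserves, measure the metals by ICP-OES and peptide by ultraviolet absorbance, and rely on those values if x wanders.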